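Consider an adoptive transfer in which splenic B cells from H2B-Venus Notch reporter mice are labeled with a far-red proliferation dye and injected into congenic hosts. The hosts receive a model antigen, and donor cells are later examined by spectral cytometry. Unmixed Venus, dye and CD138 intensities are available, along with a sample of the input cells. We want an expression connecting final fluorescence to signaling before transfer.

Compare cells by CD138 within each generation, and transfer bright and dim founders separately before inferring earlier signaling. The reason follows from how fluorescence is inherited.

A founder starts with background-subtracted signal F0. Sharing histones over n divisions leaves F0/2^n. Let r be the fraction escaping any additional loss and S the surviving newly made signal. Then F = rF0/2^n + S.

The usual correction gives 2^n × F = rF0 + 2^n × S. This reliably measures history only if r is one, S is zero and F0 tracks signaling. Yet about half of marginal zone cells begin dim despite high Hes1, and they appear especially primed to differentiate. Check endogenous targets in both input fractions.

At fixed n, expect more Venus-low cells as CD138 rises, so the remaining terms cannot all be independent of fate. Sorting founders constrains F0. Values below F0/2^n then suggest extra loss, and values above it suggest synthesis, provided the prediction exceeds background.

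The pattern rests on correlations in one reporter line, so measure its size in your hosts.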